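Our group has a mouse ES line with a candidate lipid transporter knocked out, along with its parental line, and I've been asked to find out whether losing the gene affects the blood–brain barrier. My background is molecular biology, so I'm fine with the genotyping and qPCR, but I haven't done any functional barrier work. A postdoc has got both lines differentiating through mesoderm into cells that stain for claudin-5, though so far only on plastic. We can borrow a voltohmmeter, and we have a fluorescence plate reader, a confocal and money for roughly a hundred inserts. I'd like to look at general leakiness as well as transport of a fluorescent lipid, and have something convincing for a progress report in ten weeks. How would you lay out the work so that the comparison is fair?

I'd establish the assay with parental cells, then compare both lines side by side in three independent differentiations, treating each differentiation as one replicate.

1. In weeks 1 to 3, spend about 20 inserts optimising seeding density (start at 1 × 10⁶ cells/cm²) and timing. Use 6.5 mm, 0.4 µm PET coated with collagen IV and fibronectin. Confirm CD31, VE-cadherin and transporter expression, since claudin-5 alone doesn't establish identity.
2. In weeks 4 to 8, use about 22 inserts per differentiation: four per genotype per assay, plus coated blanks. Match passage, endothelial purity and density, and blind the samples.
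3. Measure resistance daily at a consistent temperature, subtract the blank and multiply by area. Feed daily with medium containing 10 µM retinoic acid, and allow about a week to reach a few hundred Ω·cm². Assay on the plateau, usually days 5 to 10, since earlier leak can hide a genotype difference. Timing may vary by line, so check that both have levelled off.
4. For leakiness, add 10 µM fluorescein apically, sample below every 15 minutes for an hour, and calculate permeability.
5. For transport, start with 1 to 5 µM lipid on fatty-acid-free BSA, alongside a spectrally distinct dextran to reveal leak. Measure both chambers and cell lysate, with a 4°C control.
6. Keep weeks 9 and 10 for junction staining, repeats and analysis.

Start lipid uptake assays on plastic now, since they provide a result even if the monolayers stay leaky. A single knockout clone can differ for unrelated reasons, so call the findings preliminary until a rescue or second clone agrees.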